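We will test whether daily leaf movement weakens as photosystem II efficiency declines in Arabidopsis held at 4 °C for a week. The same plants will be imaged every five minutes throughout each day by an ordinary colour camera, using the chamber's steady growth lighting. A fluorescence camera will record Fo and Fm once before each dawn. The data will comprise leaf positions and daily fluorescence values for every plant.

The five-minute series will be analysed at full resolution. Dense sampling is a concern in chilled Arabidopsis when it involves saturating-pulse measurements, which are reported, on preliminary evidence, to cause substantial inhibition if repeated more often than hourly. Such a design would call for an hourly starting schedule and a concurrent group spared daytime pulses and dark periods.

Our daytime images are photographs taken in the existing light. They add neither pulses nor darkness, so whichever might explain that inhibition, the frame rate does not expose these plants to it. With fluorescence confined to one predawn reading, they already receive the treatment a spared group would get.

For each plant and day, we will calculate movement amplitude from the leaf positions and Fv/Fm as (Fm − Fo)/Fm. We will relate amplitude to Fv/Fm in a model that accounts for day and for repeated observations of each plant, and report the association with its confidence interval. Photography will proceed every five minutes, without an additional group to test the schedule.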